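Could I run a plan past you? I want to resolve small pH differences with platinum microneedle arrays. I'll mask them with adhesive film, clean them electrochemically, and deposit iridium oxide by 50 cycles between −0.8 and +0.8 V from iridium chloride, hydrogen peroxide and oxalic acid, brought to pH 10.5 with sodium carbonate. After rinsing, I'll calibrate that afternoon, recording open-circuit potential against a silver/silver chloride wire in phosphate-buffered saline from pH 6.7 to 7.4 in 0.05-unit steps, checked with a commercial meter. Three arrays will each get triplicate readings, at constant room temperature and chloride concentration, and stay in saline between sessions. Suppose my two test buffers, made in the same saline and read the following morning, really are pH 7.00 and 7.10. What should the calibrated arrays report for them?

The slope should be roughly 60 to 75 mV per pH unit, so your buffers will sit only 6 to 7 mV apart. Constant chloride and temperature take care of the reference. What gives me pause is calibrating a film made that same day. Electrodeposited iridium oxide keeps hydrating and settling in oxidation state for a day or more, and its potential can move by tens of millivolts, even when stored in saline.

Is that enough to matter? A 20 mV shift would be about 0.3 pH units, three times your gap. Averaging won't remove it, because all three arrays are ageing together. However, drift affects the offset much more than the slope, so it largely cancels between readings taken minutes apart.

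I'd soak the arrays for about two days, confirm a stable baseline, and calibrate immediately before measuring. As planned, expect them to report a difference near 0.10, but with both values displaced from 7.00 and 7.10 in the same direction, possibly by a few tenths of a unit.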